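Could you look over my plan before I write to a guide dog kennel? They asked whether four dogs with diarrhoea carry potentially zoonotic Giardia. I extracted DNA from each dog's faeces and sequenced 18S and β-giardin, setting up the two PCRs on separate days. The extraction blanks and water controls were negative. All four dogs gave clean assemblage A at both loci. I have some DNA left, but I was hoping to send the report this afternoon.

You can send it this afternoon. Agreement between these two loci is misleading when both show a host-adapted assemblage, such as C or D, and someone concludes that A and B are absent. The assays can favour one member of a mixture and often both miss B, so that conclusion must wait for a complementary assay to work.

Your dogs all gave A. You have no negative call for a hidden assemblage to overturn, and two concordant loci are enough to establish presence. Finding B as well would leave the kennel's answer unchanged.

I would finish in the usual way.

1. Trim the poor-quality ends and align each read with references for the recognised assemblages. Check that the calls rest on clear bases at informative positions, including the 5′ positions in 18S that separate A from F.
2. Match the tube labels to the submission forms and file the control results. Negative blanks and agreement between separately prepared reactions make contamination an unlikely explanation.
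3. Enter "yes" for potentially zoonotic Giardia for each dog. You do not need GDH or another assay to support that entry.
4. Word the finding as "Giardia assemblage A was detected by sequencing of 18S and β-giardin in all four dogs." That says what you established without claiming to list everything they carry.
5. Explain that assemblage A occurs in people as well as animals, but that the result does not demonstrate transmission to any handler. Refer treatment decisions to the kennel's vet, and recommend handwashing and prompt removal of faeces.
6. Archive the chromatograms and freeze the remaining DNA as you normally would.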